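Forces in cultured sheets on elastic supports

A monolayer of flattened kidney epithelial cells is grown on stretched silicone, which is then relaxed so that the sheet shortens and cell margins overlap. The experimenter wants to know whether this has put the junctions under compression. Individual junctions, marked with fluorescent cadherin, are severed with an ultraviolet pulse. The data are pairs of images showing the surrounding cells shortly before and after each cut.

Such images record the response to everything the pulse damages. Tensed material withdraws from a cut and compressed material advances into it, but in a thin sheet the pulse may also reach a nucleus lying under the junction. In Drosophila amnioserosa, such hits are associated with outward movement where the usual response is inward. Aiming by cadherin alone can therefore give the wrong sign.

First, label nuclei in a second colour and establish the reach of the damage with pilot cuts. Just before each pulse, collect a stack from the junctions through the nuclei. Select a site where no nucleus, from any cell, lies within that reach. This choice matters more than any later calculation.

Second, image the nuclei again. Score hits without knowledge of the movement, and present those cuts separately.

Third, apply particle image velocimetry. Start with 3 µm projections from one second before and five seconds after cutting, a 3 µm interrogation window and a 6 µm search window. Discard the smallest tenth of vectors. For a vector v at position p and a cut at c, calculate cos θ = v·(c−p)/(|v||c−p|). Positive values point inward. Report speeds and the inward fraction for each monolayer.

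Fourth, verify over the same interval that uncut sheets barely move and that a sheet known to be tensed recoils outward.

Fifth, tabulate direction against nuclear hits. The association is known from one tissue and its mechanism is unsettled, so test it by cutting deliberately over and away from nuclei. Outward movement suggests local tension only when nuclei are spared. Without a nuclear label, it remains unexplained.

Finally, interpret inward movement cautiously. Microtubules can begin disassembling within seconds, letting neighbours push into weakened cells, and a five-second measurement does not exclude leakage or wound contraction. Support a claim of compression by comparing straight, curved and tricellular junctions and seeking bulges in live cross sections.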